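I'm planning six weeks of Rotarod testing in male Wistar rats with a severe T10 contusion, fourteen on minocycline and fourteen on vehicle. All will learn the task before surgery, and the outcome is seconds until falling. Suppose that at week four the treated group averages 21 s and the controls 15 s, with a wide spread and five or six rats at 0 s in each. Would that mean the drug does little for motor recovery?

I couldn't tell without knowing what those zeros were. After this injury, a third to a half of trained rats may not grasp the rod, whatever their treatment. My sheet would confuse them with rats that try and fall.

If they decline regardless of ability and treatment, with a fraction p declining, my expected difference is multiplied by (1 − p). At p = 0.4, a 10 s benefit appears as 6 s. But if they lack trunk and hindlimb support, zero is about right, and dropping them would flatter recovery.

So before surgery I'll define an attempt as a forepaw grasp, allow two retries and fix the analysis rule. A blinded colleague will score grasping on every filmed trial, separately from time. I'll count non-attempts by group and week and analyze with and without their zeros.

Good retries, or matching the rats that stay on in that week's open-field locomotor score, weight, pain signs and cage-lid grip, would suggest refusal. Only then will I try treating persistent non-attempts as missing. Otherwise, the zeros stay in my main analysis.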